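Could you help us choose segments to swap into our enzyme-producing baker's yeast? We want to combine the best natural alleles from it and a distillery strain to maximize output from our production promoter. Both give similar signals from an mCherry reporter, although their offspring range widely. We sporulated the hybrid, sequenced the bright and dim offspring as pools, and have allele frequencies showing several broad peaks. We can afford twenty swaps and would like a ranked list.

Pooled allele frequencies reflect the net effect of each inherited block. After one meiosis, a flat region can hold a valuable allele beside a harmful one, so a ranking made now could miss some of your best candidates. Further sorting would do little to separate them.

1. Take unsorted spores through two rounds of random bulk mating and sporulation, with large populations and no selection. This step matters most.
2. From over a million haploids of one mating type, sort about 100,000 per 5% tail of size-corrected mCherry. Re-sort twice if time permits.
3. Sequence these pools and controls from before and after a sort ignoring mCherry.
4. Compute G = 2Σ O ln(O/E) on observed and expected allele-by-pool counts, making it positive where bright cells favor the distillery allele. Tricube-smooth over 40 kb, and set the cutoff using the control-to-experimental peak ratio.
5. Rank positive peaks that replicate independently, and draw swap boundaries to exclude adjacent negative peaks.

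Extra crossing has helped inconsistently across labs, so compare the new map with your old one and test a few swaps individually before ordering all twenty.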